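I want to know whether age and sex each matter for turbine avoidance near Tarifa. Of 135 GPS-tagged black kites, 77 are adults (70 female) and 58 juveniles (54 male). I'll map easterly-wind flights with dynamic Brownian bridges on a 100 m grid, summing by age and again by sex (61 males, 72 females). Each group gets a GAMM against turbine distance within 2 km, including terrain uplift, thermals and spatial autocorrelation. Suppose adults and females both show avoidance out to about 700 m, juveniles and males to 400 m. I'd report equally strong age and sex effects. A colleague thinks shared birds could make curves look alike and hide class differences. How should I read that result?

Let's cross-tabulate the birds first. We have 70 adult females, 7 adult males, 4 juvenile females and 54 juvenile males. That makes 74 females, so we should reconcile your 72, although two birds won't change the argument.

Now we compare the maps. About 91% of adults are female and 95% of females are adults, with similar overlap between juveniles and males. Summing by age and then by sex therefore draws nearly the same pair of maps twice. If only age mattered, we'd still get roughly 700 m for females and 400 m for males, and the converse holds if only sex mattered. Uplift and spatial terms can't separate these explanations.

Could sharing hide differences, as your colleague suggests? Adults and juveniles share no birds, nor do males and females, so those contrasts remain visible. Sharing does explain why the two analyses agree.

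So we have one finding: the mostly adult-female group avoids turbines farther out than the mostly juvenile-male group. We can't attribute it to age, sex or both, or call the effects equally strong. We could fit bird-level data with both distance interactions together, but only 11 birds separate them, so we'd expect wide intervals. Settling it probably requires more adult males and juvenile females.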